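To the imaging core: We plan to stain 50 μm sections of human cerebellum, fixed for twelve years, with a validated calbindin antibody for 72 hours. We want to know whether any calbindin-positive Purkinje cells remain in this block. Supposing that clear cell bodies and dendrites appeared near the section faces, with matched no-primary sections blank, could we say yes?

Reply: Autofluorescence is the usual worry in old brain, but your blank controls would dispose of it.

You are also asking a probe to enter dense material, where sheltered targets can go unseen, much as a membrane coat hides hepatitis E virus from antibodies to its shell. In long-fixed brain, one incubation can leave the interior dark, possibly through slow diffusion or depletion, and even labeling may take further rounds of fresh primary.

That error only removes cells from view, however. It would threaten a count or a claim of absence, whereas you need only find some cells. Run your single 72-hour incubation as planned, and if they appear as described, report that they are present.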